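Perfusing an isolated rat lymph vessel is meant to measure how flow restrains its contractions. Modest pressure gradients usually serve for short segments, but healthy long ones rarely react, probably because they resist flow and experience too little shear. Mounting more long segments does not strengthen the stimulus.

Counting tumour cells in blood has a related limit. Directly labelled antibodies against cytokeratin detect strongly expressing cells but miss most faint ones, which need amplified staining. The mechanisms differ, but each method has a floor that its easiest target never exposes.

**Worked case**

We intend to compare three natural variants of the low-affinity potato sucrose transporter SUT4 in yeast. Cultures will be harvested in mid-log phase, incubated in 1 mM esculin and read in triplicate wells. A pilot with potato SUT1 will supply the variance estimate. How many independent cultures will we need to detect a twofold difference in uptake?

The calculation assumes that conditions suited to a strong responder will yield a signal from weaker ones. If those lie beneath the floor, the replicates mainly describe background. SUT1 stands for the short segment or bright cell, and its pilot could look excellent while all three variants read as blanks. Real differences would be missed.

The number therefore cannot be set yet. Functional SUT4 can match the empty vector at 1 mM esculin, probably owing to low occupancy. This is not a uniform finding across laboratories, so pilot a reference SUT4 itself at 1, 2, 4 and 8 mM, at pH 5, with empty-vector cells throughout. The highest is a working concentration for potato SUT4, though no proven optimum.

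Choose a concentration that separates the strains reliably, and verify that 20 mM sucrose competes better than glucose or sorbitol. Then calculate the number of cultures from the background-subtracted signal and between-culture variance under those conditions.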